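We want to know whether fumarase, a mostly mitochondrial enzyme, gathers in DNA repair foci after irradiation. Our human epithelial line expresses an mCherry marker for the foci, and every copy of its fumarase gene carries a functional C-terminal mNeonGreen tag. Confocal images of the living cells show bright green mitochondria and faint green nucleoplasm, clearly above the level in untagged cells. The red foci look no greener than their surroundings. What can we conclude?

Begin with where the light comes from. An immunostaining signal depends on the amount of protein multiplied by the fraction that antibody binds. That fraction can collapse inside nuclear foci, so a negative stain needs checking against foci containing fluorescent target.

Here the endogenous enzyme carries its own fluorophore. Antibody binding never enters the calculation, and that check is unnecessary. Outline the foci in red, subtract background from the green channel, and divide focus intensity by neighbouring nucleoplasmic intensity. If the ratios stay near 1, report no detectable enrichment of tagged fumarase.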